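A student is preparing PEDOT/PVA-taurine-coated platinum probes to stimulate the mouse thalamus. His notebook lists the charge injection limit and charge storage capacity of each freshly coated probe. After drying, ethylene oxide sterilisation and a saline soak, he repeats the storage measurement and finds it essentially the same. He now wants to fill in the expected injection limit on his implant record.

Such readings arise because storage capacity comes from slow sweeps, which can miss a decline in short-pulse performance.

Can he reuse the notebook limit? No, drying and sterilisation have probably lowered it.

What should he record? He should pulse the sterilised, fully rehydrated probes with balanced biphasic current until the cathodic end voltage, minus access voltage, reaches −0.6 V against Ag/AgCl. His baseline is that current times phase width, divided by geometric area.

Could he estimate the loss instead? No, the evidence is too limited, so he needs his own paired readings.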